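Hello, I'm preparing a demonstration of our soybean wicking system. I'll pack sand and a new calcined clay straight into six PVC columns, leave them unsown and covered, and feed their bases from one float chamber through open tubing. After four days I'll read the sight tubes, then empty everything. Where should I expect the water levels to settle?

You're using a container and a filling that haven't been shown to suit living things, and such materials can do harm while handling water normally. In these columns, bare PVC has stunted soybean for unknown reasons, and a clay that wicks well can still kill plants early. That is why growth experiments need polyethylene liners and a clay tested to maturity.

Both problems require a plant, however, and your columns are unsown. Connected water at rest reaches a common level, so expect all six sight tubes to match the float chamber once the mix stops absorbing. Fill the pipes as they are, clear any air from the tubing, and take your readings.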